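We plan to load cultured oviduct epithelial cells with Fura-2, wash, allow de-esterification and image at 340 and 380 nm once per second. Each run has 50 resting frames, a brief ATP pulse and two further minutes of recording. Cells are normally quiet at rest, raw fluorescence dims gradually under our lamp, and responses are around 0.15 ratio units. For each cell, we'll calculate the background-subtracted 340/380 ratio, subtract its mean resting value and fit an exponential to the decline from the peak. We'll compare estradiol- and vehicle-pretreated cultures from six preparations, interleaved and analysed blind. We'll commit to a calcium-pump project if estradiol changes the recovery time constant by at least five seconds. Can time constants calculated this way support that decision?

The fitted time constant describes calcium recovery only if the ratio corresponding to resting calcium stays fixed throughout the run.

Quiet cells make spontaneous transients an unlikely problem, and sampling once per second is adequate for a five-second difference. Washing and de-esterification address incompletely processed dye. The remaining question is what happens to the dye as the signal dims.

If it simply disappears, both channels fall proportionally and the ratio is preserved. However, illuminated Fura-2 can become products that still fluoresce but no longer report calcium in the same way. Leakage or sequestration can also change the balance of cytosolic dye and residual fluorescence. Cell-free background subtraction does not remove these intracellular contributions, so the ratio may drift at constant calcium. Subtracting the resting mean removes an offset but leaves that slope.

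Suppose the drift were only 0.01 ratio units per minute. Over the recovery it would accumulate to 0.02, or 13% of the response. A true 30-second decay from 0.15 has only 0.02 remaining after one minute, so drift would make up much of the tail and could shift the fitted constant by five seconds or more. The actual drift is unmeasured, but a barely visible amount would reach the decision threshold.

Interleaving and blinding do not guarantee cancellation. The error depends on drift relative to response size, so if estradiol changes amplitude or dye loading, identical clearance could yield different constants, reproducibly across all six preparations.

As calculated, the time constants therefore cannot yet support the decision. Record mock-pulse runs of the same length and illumination for both treatments in each preparation. Use their shape, scaled to each cell's 50 resting frames, to subtract a time-varying baseline before fitting. Commit to the pump project only if the five-second difference survives that correction across preparations.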